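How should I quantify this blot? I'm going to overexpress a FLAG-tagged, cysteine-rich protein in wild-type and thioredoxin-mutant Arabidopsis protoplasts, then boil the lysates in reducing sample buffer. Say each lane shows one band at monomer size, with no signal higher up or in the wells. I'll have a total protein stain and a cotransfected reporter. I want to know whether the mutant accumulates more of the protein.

Your question is about total abundance, and all your signal is collected in one monomer band, so ordinary densitometry is right. Very cysteine-rich proteins can cause trouble when you compare oligomerization and every non-reduced sample runs entirely as oligomers, which can conceal a difference. Your measurement doesn't depend on how the subunits were linked before you boiled them.

Take an exposure in the linear range, subtract background, and normalize the band for loading and transfection using your stain and reporter. Then compare mutant with wild type across independent transfections.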